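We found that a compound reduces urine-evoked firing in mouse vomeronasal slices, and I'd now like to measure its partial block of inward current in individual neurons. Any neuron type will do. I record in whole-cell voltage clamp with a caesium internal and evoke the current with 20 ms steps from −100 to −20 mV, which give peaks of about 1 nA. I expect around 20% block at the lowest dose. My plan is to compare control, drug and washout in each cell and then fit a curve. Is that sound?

Yes, it is. Trouble arises when the current being inhibited is the sensory response to dilute urine, which is only a few picoamperes at −70 mV. Partial block then sinks into noise, and it pays to search for the rare neurons that respond strongly to a sulfated steroid. Your current is evoked by voltage steps and is about 1 nA. A 20% reduction is about 200 pA, so you can use any healthy neuron and proceed as planned.

1. After breaking in, wait several minutes for the internal solution to equilibrate and the peak to settle.
2. Measure and compensate series resistance. At 1 nA, each uncompensated megohm causes 1 mV of error. Reject cells with poor voltage control or a resistance change above about 20%.
3. Subtract leak and capacitive currents, for example with a P/4 protocol.
4. Repeat the step at a fixed interval, such as every 10 s, in vehicle. Keep the solvent concentration the same in every solution, and use these sweeps to assess rundown and the coefficient of variation (CV).
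5. Apply each concentration until the peak is steady, then average n sweeps. The standard error of a small block is roughly CV × √(2/n), so a CV of 0.05 with five sweeps per condition gives about 0.03, which is adequate.
6. Calculate block as 1 − I(drug)/I(control) using the same cell's baseline.
7. Wash out and confirm recovery. Run some cells in vehicle alone for the same duration to check for drift.
8. Fit block = 1/(1 + (IC50/c)^h), where c is concentration and h is the Hill coefficient. Let the maximum vary if block levels off below 100%, and treat cells as the replicates, noting which animal each came from.

Report the result as inhibition of voltage-gated inward current, which under this protocol is mainly sodium current. State the holding potential and step frequency, because potency can depend on both.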